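An assay that cannot tell outside from inside credits both to the inside. Algae grown in selenite keep some on their surfaces through saline washes, and extraction then reports it as intracellular. Adding phosphate to the washes lowers this excess, probably by competing for surface sites.

Likewise, bacteriophages clinging to mammalian cells are counted with those taken up when the cells are broken open. Uptake looks too high unless the clinging particles are first displaced with a soluble form of their receptor.

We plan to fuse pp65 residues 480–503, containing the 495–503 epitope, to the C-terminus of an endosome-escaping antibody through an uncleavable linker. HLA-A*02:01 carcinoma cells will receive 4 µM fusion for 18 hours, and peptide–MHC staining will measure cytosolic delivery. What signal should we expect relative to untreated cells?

Here too, entry is inferred from a total to which external material can contribute. The counterpart of adhering selenite or phage is fusion bound directly to surface MHC-I, so expect positive staining that greatly overstates delivery. An epitope ending at its C-terminal anchor loads from outside, even with an antibody attached. Unlike the washing problems above, this calls for a new construct.

1. Use residues 480–516. The native tail blocks surface loading.
2. Keep that tail at least seven residues long, ideally 13–16, since shorter ones give no presentation after uptake.
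3. Require staining after 18 hours at 37 °C, and none after 3 hours at 4 °C.
4. Confirm that an escape-deficient carrier gives only background.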